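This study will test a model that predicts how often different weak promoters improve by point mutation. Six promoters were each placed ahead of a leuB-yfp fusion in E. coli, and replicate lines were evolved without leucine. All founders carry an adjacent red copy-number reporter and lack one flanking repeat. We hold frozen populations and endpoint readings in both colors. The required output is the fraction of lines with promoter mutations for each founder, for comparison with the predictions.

Scoring every line with raised yellow and unchanged red as a promoter mutant could inflate these fractions and misrank the founders. Repeat-independent duplications can capture leuB without the reporter, which offers no advantage, and then expand. They compete best where useful substitutions are scarce, so the least improvable promoters could receive the most false credit. We will therefore base the comparison on direct leuB dosage and sequence.

1. We will streak every line with increased expression and take one bright and one ancestral-looking colony. Growth with leucine will be minimized to limit copy loss.
2. We will assay leuB and a distant single-copy locus by qPCR, after verifying efficiencies close to 100%. Copy number will be 2^(−ΔΔCt), where ΔΔCt is the clone's leuB-minus-reference Ct less that of its own founder. Founder replicates will define the single-copy interval. Unchanged red will never exempt a clone from this assay.
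3. We will sequence the promoter of every assayed clone, including amplified ones, since both changes can occur together.
4. We will read yellow fluorescence in leucine-supplemented medium, subtract background, and divide the fold increase by copy number. In amplified clones, a quotient near one will indicate amplification alone, and a clearly larger one will suggest a further mutation.
5. Clones with one copy and the founder's promoter will remain unassigned pending a search for upstream and trans-acting changes.
6. Promoter variants will be confirmed by reconstruction in the founder, and amplification endpoints by junction sequencing.

For each founder, the model will be compared with the number of lines yielding a confirmed promoter mutation divided by all lines evolved. Amplified, combined and unassigned lines will also be reported separately.

We will apply no shared correction factor. Evidence on how often reporters miss amplification is narrow, and the proportion depends on starting sequence and selection. We will also measure growth against inducible leuB expression without leucine, because early saturation would let amplification suffice and suppress the spread of promoter mutations.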